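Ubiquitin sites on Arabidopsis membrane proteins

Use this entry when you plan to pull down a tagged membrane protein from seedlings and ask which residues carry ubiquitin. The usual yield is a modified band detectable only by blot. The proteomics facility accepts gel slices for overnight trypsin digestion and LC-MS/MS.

1. Elute in room-temperature SDS without thiols. Abundant E2 conjugates stay identifiable after boiling, but heat causes serine ester loss and thiols cleave thioesters.
2. Process ubiquitin-charged UbcH5c and its C85S mutant alongside, to test thioester and ester recovery.
3. Search for +114.0429 Da on lysine, cysteine, serine and threonine, since each can accept ubiquitin.
4. Troubleshoot preparation if either standard's active-site modification is missing.
5. If only the plant site is missing, lability remains possible. Test whether digestion with Arg-C Ultra and Lys-C (pH 5, 37 °C, three hours) reveals it.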